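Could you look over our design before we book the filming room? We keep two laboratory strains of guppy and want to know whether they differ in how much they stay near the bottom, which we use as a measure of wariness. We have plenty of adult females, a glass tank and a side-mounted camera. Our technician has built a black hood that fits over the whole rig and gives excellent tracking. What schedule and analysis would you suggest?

Record half the shoals from each strain without the hood, with the tank uncovered on a table in the middle of the room. Cover may remove the very thing a wary strain reacts to. In zebrafish mutants it can erase strong bottom-dwelling or reveal surface-dwelling, while leaving wild types much the same. The evidence is limited and may not carry over to guppies, so check both strains directly. One strain's indifference to the hood says nothing about the other's.

Keep the tank and water depth constant, and match brightness as closely as you can. Use each shoal of ten once, allowing five minutes to settle and ten for filming. Let pilot variance determine how many shoals you need.

Average occupancy of the top, middle and bottom thirds per shoal. Estimate the strain difference in each arrangement, then subtract the hooded difference from the open one to test the interaction. Call the strains similar only if the intervals exclude a meaningful gap both ways, and avoid reading surface swimming as boldness.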